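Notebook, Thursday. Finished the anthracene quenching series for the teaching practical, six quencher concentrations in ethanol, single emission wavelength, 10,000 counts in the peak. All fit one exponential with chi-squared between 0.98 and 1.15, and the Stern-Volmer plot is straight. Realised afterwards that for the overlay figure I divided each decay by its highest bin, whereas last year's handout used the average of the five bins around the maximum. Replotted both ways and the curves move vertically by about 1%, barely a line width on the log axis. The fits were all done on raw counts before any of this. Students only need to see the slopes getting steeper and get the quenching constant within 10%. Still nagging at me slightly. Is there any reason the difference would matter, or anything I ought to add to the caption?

No, the difference doesn't matter. Dividing a decay by a constant only slides it vertically on a log axis, so the slope is unchanged. The lifetimes came from raw counts, so the Stern-Volmer plot and quenching constant are untouched.

The size of the shift is also what I'd expect. Poisson noise on 10,000 counts is 100 counts, or 1%, and the highest bin tends to be a slightly lucky one, while the five-bin average takes in lower neighbours.

I'll keep the figure as it is, with this caption: "Fluorescence decays of anthracene in ethanol at six quencher concentrations, each normalised to its maximum and plotted on a logarithmic scale. Lifetimes were obtained from single-exponential fits to the raw counts."

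The concentrations can go in the legend, along with the wavelengths and whether the solutions were air-saturated, since oxygen shortens the unquenched lifetime. If students fit the data themselves, I'll give them the raw counts so that the Poisson weighting stays correct. Nothing needs refitting or remeasuring, and the handout can go ahead.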